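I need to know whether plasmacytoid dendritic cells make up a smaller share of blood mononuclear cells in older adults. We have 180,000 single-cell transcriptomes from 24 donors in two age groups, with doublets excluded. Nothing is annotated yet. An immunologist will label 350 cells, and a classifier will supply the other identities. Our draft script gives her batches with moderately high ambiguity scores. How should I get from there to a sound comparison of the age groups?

Change the batch selection before counting anything, because even a few misclassified cells can distort a rare population's frequency. Staying near a moderate uncertainty level, such as the 75th percentile, generally yields poorer classifiers on cleaned data than random labeling does. Go to the highest scores, and let your immunologist veto artifacts one by one.

Seed the training set with about 20 cells, taking the best remaining marker match for each expected type in turn, including plasmacytoid dendritic cells. Using about 20 principal components, train a random forest and convert each unlabeled cell's class probabilities to entropy, H = −Σ p log₂ p. Have the ten highest labeled, retrain, and carry on to 350. Confirm that your target type keeps appearing among the labels and that its predicted members express the right markers in both age groups.

Then count target cells and total cells per donor. Compare the groups with a beta-binomial regression, adjusting for processing batch where the design allows. Your replicates are the 24 donors.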